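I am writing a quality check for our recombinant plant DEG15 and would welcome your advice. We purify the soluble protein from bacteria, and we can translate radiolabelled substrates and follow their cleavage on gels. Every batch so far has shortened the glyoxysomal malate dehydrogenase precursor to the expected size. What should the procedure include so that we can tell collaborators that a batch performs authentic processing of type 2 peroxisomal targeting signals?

Build the procedure around thiolase and glyoxysomal citrate synthase, and treat your existing batches as untested. Malate dehydrogenase precursor is cut to mature size by unrelated proteases and by DEG15 in its general protease mode, so it can approve material with no detectable specific activity.

1. Make labelled precursors of all three proteins and clear them for 20 minutes at 50,000 × g. Malate dehydrogenase will report only that a protease is active.
2. Start from newly purified DEG15 and confirm on a gel that it is intact. Breakdown worsens overnight at 4°C and returns after size exclusion.
3. Add 10 µL of enzyme to 10 µL of each substrate, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Analyse three-hour and overnight incubations at 30°C.
4. Include mature size standards, a buffer blank and inactive enzyme. The last attributes cutting to DEG15 without showing that it is specific.
5. Look for general proteolysis in a separate 30°C reaction with 0.13% β-casein, sampled at once and after 4 and 24 hours.
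6. Certify the batch only if **both thiolase and citrate synthase** give discrete mature-sized products not seen in the negative controls. A drop with chelators is supporting evidence. Cleavage of malate dehydrogenase alone is a failure.

Warn your collaborators that no bacterial batch may qualify, and that calcium and calmodulin may not help. Should that happen, leave the rule unchanged and study function by complementing deg15 knockout plants, with full-length DEG15 as the reference. Keep the peroxisomal targeting signal on every variant. Immunoblot for precursor and mature thiolase and malate dehydrogenase, since the latter is a valid reporter in plants. Check inactive variants for protein, because transcripts cannot rule out instability.

The supporting evidence is narrow, and these conditions are not known to sustain native processing. Before adopting the procedure, try to obtain plant-derived dimer to demonstrate cleavability and set numerical cutoffs.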